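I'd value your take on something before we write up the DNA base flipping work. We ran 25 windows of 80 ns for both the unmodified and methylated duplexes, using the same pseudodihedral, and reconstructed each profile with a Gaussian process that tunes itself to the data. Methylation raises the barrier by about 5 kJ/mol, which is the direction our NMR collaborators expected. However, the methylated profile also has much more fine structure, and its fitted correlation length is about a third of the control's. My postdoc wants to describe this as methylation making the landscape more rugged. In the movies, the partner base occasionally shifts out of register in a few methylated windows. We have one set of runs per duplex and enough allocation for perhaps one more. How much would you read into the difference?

I would read very little into the ruggedness, and treat the 5 kJ/mol as provisional. First check how the fit sets its noise. If it is fixed at the sampling errors, even good block-averaged ones, any further scatter or kernel mismatch must be explained as structure, so the correlation length can collapse and distort the barrier. My best bet for the source of that scatter is the partner base's register shift, a slow motion that your pseudodihedral doesn't control. Neighboring windows caught in different states give inconsistent mean forces, and can shift the barrier themselves. A poorly determined length scale is the next possibility, since 25 windows constrain it only loosely. Real fine structure comes third.

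You can separate these without new simulations. Refit both duplexes, inferring one noise variance for mean forces and another for histogram values, if used, along with the kernel parameters. If the methylated noise rises and the length scales converge, or a shared length scale gives about as good a marginal likelihood, the data don't support different roughness. See whether the barrier difference survives these refits. Extra noise won't repair poor sampling, so also plot a register measure, such as the partner's hydrogen bond distances to neighboring bases, against time in every window of both duplexes. Check whether the wiggles coincide with shifted windows, and compare mean forces for shifted and unshifted frames. A state entered only once or twice in 80 ns has an essentially unknown population. Then compare the first and second halves of the runs.

I would spend the remaining allocation on independent starts rather than extensions. Put roughly two thirds into the suspect methylated windows and the barrier region, starting from both register states, and the rest into matching control windows, since the control may simply have missed the shift. If the starts stay in disagreement, you need to bias the register coordinate too. Failing that, restrain the register in both duplexes and report an explicitly in-register comparison.

Your postdoc can claim ruggedness if the same features survive the refit and recur at the same angles in independent runs. For now, if the barrier difference holds, I'd write that methylation appears to raise the barrier, consistent with the NMR expectation. Do mention the shift to your collaborators, as it could prove the more interesting result.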